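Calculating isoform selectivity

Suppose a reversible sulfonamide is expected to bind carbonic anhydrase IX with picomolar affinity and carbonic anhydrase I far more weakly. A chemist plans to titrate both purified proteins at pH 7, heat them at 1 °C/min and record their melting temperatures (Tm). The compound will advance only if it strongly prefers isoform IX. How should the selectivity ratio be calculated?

Selectivity is Kd(I) divided by Kd(IX), and the denominator needs the most care. With some picomolar sulfonamides, the Tm of isoform IX stops rising at one ligand per protein, although equilibrium theory predicts further stabilization. A whole-curve fit interprets this as weaker binding and understates selectivity.

Titrate to 20 equivalents at constant solvent, alongside a weaker reversible binder. Curves that follow the model can be fitted normally, while flattening of both compounds calls for troubleshooting. If only the candidate levels off at 1:1, force the ligand-depletion model through the ligand-free Tm and the 1:1 point, omitting the remaining plateau. This gives a provisional Kd.

Next, weaken binding by moving to about pH 5, so that the entire curve fits using its own ligand-free Tm. Multiply each Kd by the fractions of deprotonated sulfonamide and protonated zinc-bound water at its pH. A persistent plateau, or disagreement between these intrinsic constants, calls for an independent assay. If they agree within about twofold, use the anchored, observed pH 7 Kd as the denominator.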